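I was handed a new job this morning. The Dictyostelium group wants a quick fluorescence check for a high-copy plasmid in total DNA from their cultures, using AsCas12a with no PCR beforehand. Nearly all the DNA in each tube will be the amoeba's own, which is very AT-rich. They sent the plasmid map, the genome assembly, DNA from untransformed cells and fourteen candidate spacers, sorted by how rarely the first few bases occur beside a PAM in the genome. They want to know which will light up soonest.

If I simply ordered from the top of their spreadsheet, I could hand back one of the most inhibited guides. In an AT-rich genome, the rare seeds will mostly be GC-rich. But the delay depends on the time spent at each PAM-plus-seed decoy as well as on how many there are, and GC-rich partial hybrids probably hang on longer. That explanation is unproven, but I do know that equally common seeds can differ severalfold in how much background slows them.

So I need to sort again. For each spacer I will take the eight bases next to the PAM, reading the guide itself, and record the purine, GC and uracil fractions. My first requirement is roughly five or more purines. Among the seeds that pass, lower GC wins. I must be careful here, because an adenine-rich seed and a uracil-rich seed can have identical GC content. The first tends to be among the least affected, while pyrimidine-rich seeds, above all uracil-rich ones, tend to fare worst.

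Their counts still have a use. An adenine-rich seed might match an abundant repeat in this organism, so I will flag any that do so beside a PAM.

How far can I trust my ranking? The rules come from a small evidence base using random DNA and nanomolar target, and they have exceptions. A genome this skewed is untested, as is much scarcer target. I will therefore order my best three plus their favorite.

Each gets triplicates of plasmid at the expected level, with and without untransformed DNA at the working concentration. I will subtract matching no-plasmid controls, read the time to half of the plateau fluorescence, and calculate r = (half-time with amoeba DNA) / (half-time without it). I will report r as robustness, but recommend whichever guide has the shortest half-time with amoeba DNA present.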